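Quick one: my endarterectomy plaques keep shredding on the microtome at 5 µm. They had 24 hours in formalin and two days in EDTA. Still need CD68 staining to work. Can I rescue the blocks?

Yes, usually. The likeliest cause is residual calcium, since two days of EDTA is often too short for carotid plaque. Face the block, soak the cut surface in 10 to 14% EDTA at pH 7.2 to 7.4 for a few hours or overnight, rinse, chill on wet ice and cut slowly with a fresh blade. Collect the first sections, as the effect is shallow.

If it still shreds, look at how it fails:

- Grit, clicking or scores in the same place mean more calcium. Melt out, take through xylene and graded alcohols to water, then give it one to two weeks in EDTA with agitation, changing every two or three days. An X-ray is the best endpoint check before reprocessing.
- A soft, greasy or sunken centre means poor wax infiltration. Dewax and reprocess on a longer cycle.
- If only the necrotic core crumbles, cut colder at 7 to 8 µm, or use tape transfer.

CD68 tolerates EDTA well. Surface treatment with 10% formic acid for 15 to 30 minutes is quicker and usually compatible, but try one spare block first, and avoid hydrochloric acid decalcifiers.

Use charged slides, dry overnight at 37°C and bake for an hour at 60°C, because plaque lifts easily during heat retrieval. Run tonsil alongside as a positive control.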